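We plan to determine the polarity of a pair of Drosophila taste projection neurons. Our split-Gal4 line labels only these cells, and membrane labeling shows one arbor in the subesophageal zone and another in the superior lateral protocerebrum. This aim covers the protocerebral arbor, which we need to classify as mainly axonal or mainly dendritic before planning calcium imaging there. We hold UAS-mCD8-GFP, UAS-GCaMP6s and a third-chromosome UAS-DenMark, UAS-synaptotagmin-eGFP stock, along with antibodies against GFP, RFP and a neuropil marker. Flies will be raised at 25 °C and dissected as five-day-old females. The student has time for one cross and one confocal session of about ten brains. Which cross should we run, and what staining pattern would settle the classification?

The driver labels only this pair, and the two arbors lie far apart, so any marker signal in the protocerebrum can be assigned to these cells and compared with the subesophageal arbor in the same brain. Membrane GFP would repeat what is known, and GCaMP responses can occur in either compartment. The DenMark, synaptotagmin-eGFP stock supplies both polarity markers in one cross.

Expression level is the main way this could mislead. With much cooler rearing or much younger flies, a weak split-Gal4 might leave distant terminals unlabeled. With much warmer rearing or old flies, sorting could saturate, letting synaptotagmin spill into dendrites and DenMark into axons, so that more signal gives less contrast. Five days at 25 °C should sit between those extremes, with ample time for transport. Modest spillover would still leave a difference between the arbors, so I see no reason to change the conditions.

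DenMark can disturb morphology when strongly expressed, but the existing membrane images would make a gross change obvious. Fly dendrites can also carry real release sites, so a few green puncta would not establish an axon. That matters little here, because the question is which character predominates. Ten brains should be plenty for a stereotyped pair, and many more would be unlikely to change a clear result.

I would cross split-Gal4 virgins to UAS-DenMark, UAS-synaptotagmin-eGFP males and stain five-day-old, non-balancer daughters for GFP, RFP and neuropil. The one precaution is to image both arbors in each brain with the same nonsaturating settings. The protocerebral arbor is mainly axonal if it consistently shows strong synaptotagmin in bouton-like swellings with little DenMark, while DenMark concentrates in the subesophageal arbor. The reverse pattern makes it mainly dendritic, and comparable enrichment of both markers would mean it is mixed. I expect the axonal result, since taste input arrives in the subesophageal zone, and I am fairly confident that this single session will settle the classification.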